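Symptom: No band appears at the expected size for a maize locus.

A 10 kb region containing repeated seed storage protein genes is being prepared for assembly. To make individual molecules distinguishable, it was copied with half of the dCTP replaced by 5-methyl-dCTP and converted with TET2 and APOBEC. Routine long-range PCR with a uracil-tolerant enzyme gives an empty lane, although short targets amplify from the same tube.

Likely cause: Long templates converted in this way can amplify poorly when the PCR contains only the four standard nucleotides. An empty lane therefore does not prove that the DNA is broken.

Remedy: Supply 5-methyl-dCTP during amplification as well as during the initial copying.

1. Confirm that the enzyme also incorporates the methylated nucleotide.
2. Remake the reaction with dCTP and 5-methyl-dCTP at 100 µM each, keeping dATP, dGTP and dTTP at 200 µM each.
3. Extend for 10–15 minutes at 65–68 °C, and repeat the original recipe in parallel.
4. Examine aliquots taken from cycles 15 to 30, and use the earliest point with sufficient full-length DNA.

The substitution leaves each molecule's C-to-T marks intact, because methylcytosine pairs with guanine.

If yield stays low: Change the methylated proportion before changing the extension temperature. Cooler extension should not be assumed to replace the additive. Stronger denaturation may also be needed.

Limits: This remedy rests on narrow, qualitative evidence from human DNA. The parallel reaction will show whether it helps in maize.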